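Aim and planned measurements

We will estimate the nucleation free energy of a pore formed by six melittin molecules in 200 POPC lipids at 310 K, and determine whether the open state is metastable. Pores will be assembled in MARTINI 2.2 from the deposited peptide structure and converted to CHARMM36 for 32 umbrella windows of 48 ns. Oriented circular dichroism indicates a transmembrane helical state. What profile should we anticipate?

We will compute the profile under two secondary structure assignments, because the starting structures that each produces persist through windows of this length. The default will be a continuous helix, with 60° proper dihedrals and 400 kJ/mol force constants on the full backbone, ends included. The crystal-derived kinked assignment will be prepared identically. Each will have three independent replicas.

We anticipate a metastable pore from the helix. From the kinked assignment, we anticipate no metastable pore and a nucleation free energy higher by about 25 kJ/mol. Both should appear converged, so convergence cannot choose between them. Because results differ among laboratories, we will test these expectations directly.

Following backmapping and 50 ns of atomistic simulation, we will tabulate the number and shapes of pore-lining peptides. Similar open pores will not excuse either profile. Any gap will be attributed to the assignment as a whole, and the lower value will not be presumed correct.

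If the profiles agree within replica error, we will report the helical result. Otherwise, both will be reported as dependent on preparation.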